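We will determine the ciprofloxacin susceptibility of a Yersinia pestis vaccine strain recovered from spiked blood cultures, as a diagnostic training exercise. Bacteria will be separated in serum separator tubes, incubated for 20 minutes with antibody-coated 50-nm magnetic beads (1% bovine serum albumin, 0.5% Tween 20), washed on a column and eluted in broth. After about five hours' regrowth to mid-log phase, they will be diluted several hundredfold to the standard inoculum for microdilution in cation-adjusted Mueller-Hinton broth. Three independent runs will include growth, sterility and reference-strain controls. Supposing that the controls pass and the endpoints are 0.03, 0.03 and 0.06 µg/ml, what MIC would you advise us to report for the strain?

Broth microdilution was developed for colony suspensions and relies on dispersed, viable, normally growing cells at a known density. Bead-captured bacteria might differ through residual antibody, detergent or handling stress. However, column washing and several-hundredfold dilution leave little additive: even unwashed 0.5% Tween would fall to roughly 0.001–0.002%. Five hours allows roughly two to four generations, and reaching mid-log phase indicates recovery. Sparse 50-nm beads are unlikely to shield cells or remove appreciable ciprofloxacin.

Antibody-mediated clumping could also distort the inoculum. Fluoroquinolone endpoints are fairly insensitive to modest inoculum errors, though, and regrowth reduces the bead load per cell. Changing the susceptibility category would require an upward shift of roughly tenfold or more, which neither mechanism plausibly conceals.

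The endpoints of 0.03, 0.03 and 0.06 µg/ml span one doubling dilution, which is normal for this method. With the controls passing, the advised report is a ciprofloxacin MIC of 0.03 µg/ml, the mode and median, with a range of 0.03–0.06 µg/ml across three runs. This is susceptible under the CLSI Y. pestis breakpoint of ≤0.25 µg/ml. The report should note the immunomagnetic preparation.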